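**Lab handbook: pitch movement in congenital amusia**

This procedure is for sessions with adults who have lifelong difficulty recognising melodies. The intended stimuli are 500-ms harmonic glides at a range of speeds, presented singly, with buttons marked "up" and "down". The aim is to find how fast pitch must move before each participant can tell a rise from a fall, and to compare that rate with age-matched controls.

Adults labelling shallow 300-ms glides answer partly by how high the sound is overall, even when its base frequency is randomised. Expect accuracy to shift by around 40 percentage points across bases of 100–150 Hz. Cochlear implant users also often report steep falls as rises. Our population and duration differ, so check for both patterns before treating errors as poor sensitivity.

1. **Match the ranges.** Make each fall cover the same fundamental frequencies as its corresponding rise, and vary the base between trials. Height then gives no clue to the answer, although people may still use it.

2. **Pilot about 140 trials per listener.** Include both groups, since unequal bias could pass for unequal hearing.

3. **Plot "up" answers against base frequency.** Pool several hundred shallow trials across listeners, because each person supplies too few. An upward slope shows that height is entering the answers.

4. **Plot accuracy against rate for each direction.** Look for a decline on steep falls, which averaging with rises could conceal. If neither plot shows its warning sign, keep the labels.

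5. **If either sign appears, change to odd-one-out.** This is the step that matters most. Play a reference and two more glides, one reversed, all spanning one range, and ask which differs. Height can no longer favour either candidate. Use 300-ms gaps, a base drawn from 100–150 Hz per trial, and ±3 dB of level variation per glide to discourage loudness judgements.

6. **Confirm that the pattern has gone.** Plot accuracy by base and rate for each direction. The change largely removes both biases with 300-ms glides, but needs verifying with ours.

7. **Read thresholds at d′ = 0.77.** The tasks give similar values there for 300-ms glides, making it the fallback when naming is essential. For labels, d′ = z(proportion of rises called "up") − z(proportion of falls called "up"), where z is the inverse cumulative normal.

Book the pilot first, then use the task it supports for both groups.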